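An assay that demands something beyond the property under test misses whatever fails that extra demand.

Enzyme domains that activate amino acids are often screened by isotope exchange, which labels ATP only when the reaction runs backwards. A working domain can appear dead, probably because it hardly reverses. Trapping the forward product can reveal its activity.

Saturation-transfer NMR identifies the parts of a sugar that touch a protein, provided their spectral lines stay sharp. A key contact can broaden until it vanishes, probably through exchange between bound and free states. Both methods thus return false blanks.

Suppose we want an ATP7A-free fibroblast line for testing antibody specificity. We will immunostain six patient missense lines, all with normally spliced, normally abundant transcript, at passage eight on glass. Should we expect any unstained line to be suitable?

This selection equates invisibility with absence, although a signal with a second requirement can fail while its source remains. Like reversal or sharp lines above, concentration in the trans-Golgi network is needed here. We could choose a "blank" full of ATP7A and reject good antibodies for detecting it.

Expect unstained lines to be unsuitable more often than not, though evidence is limited. With normal RNA, suspect dispersed protein before degradation.

1. Record unstained lines as unresolved.
2. Run a Western blot on each beside healthy and ATP7A-deleted cells, using an established antibody.
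3. Reject any line with a band. A normal band means that ATP7A is present but fails to concentrate in the Golgi.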